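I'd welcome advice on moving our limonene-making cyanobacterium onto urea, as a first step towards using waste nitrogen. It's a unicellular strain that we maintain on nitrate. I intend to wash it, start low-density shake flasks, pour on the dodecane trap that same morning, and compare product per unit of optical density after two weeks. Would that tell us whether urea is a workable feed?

Pouring on the trap at inoculation is standard, but it assumes that a solvent tolerated on nitrate stays harmless on urea. That fails in Cyanothece PCC 7425, whose dilute urea cultures lose both growth and limonene under an immediate overlay. For that strain I'd wait 72 hours, a practical interval that may not be the ideal one, and hope for half the nitrate yield at the outside.

You haven't named your organism, so find out whether it shares the weakness. Set up three urea groups, with 20% (v/v) dodecane from the outset, from hour 72, or not at all. Mirror them on nitrate at twice the molar concentration. Start with 1 mM urea and repeat that dose on days 4 and 8, matching the nitrogen in the controls. Growth without solvent shows how well urea itself serves, and any further drop under dodecane shows what the trap costs.

Change your endpoint as well, because dividing by optical density can make a struggling flask look productive. Carry forward whichever schedule collects the most limonene per millilitre of culture.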